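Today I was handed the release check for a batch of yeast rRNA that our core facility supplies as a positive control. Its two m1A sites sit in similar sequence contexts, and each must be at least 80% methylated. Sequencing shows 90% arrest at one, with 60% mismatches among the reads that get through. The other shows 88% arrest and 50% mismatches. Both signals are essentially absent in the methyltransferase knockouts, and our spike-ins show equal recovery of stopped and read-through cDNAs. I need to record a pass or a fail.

I will start by adding the arrested fraction to the mismatched share of the remainder. The first site gives 0.90 + 0.10 × 0.60 = 0.96, and the second gives 0.88 + 0.12 × 0.50 = 0.94.

Could uneven detection change my answer? It matters when a site gives many normal-looking reads, since any of them might come from a methylated molecule that the enzyme copied correctly. A weak signal then leaves a wide range of occupancies open, whatever the flanks look like. In this batch only 4% and 6% of molecules look normal, so there is hardly anywhere for methylation to hide. Anything missed would also put the batch further above the threshold.

The knockouts tie the signals to m1A, and the spike-ins show that the library is not exaggerating the stops. I can therefore take the numbers in the usual way, without sending material for LC-MS. I am recording a pass, with both sites nearly fully methylated, at no less than about 96% and 94%.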